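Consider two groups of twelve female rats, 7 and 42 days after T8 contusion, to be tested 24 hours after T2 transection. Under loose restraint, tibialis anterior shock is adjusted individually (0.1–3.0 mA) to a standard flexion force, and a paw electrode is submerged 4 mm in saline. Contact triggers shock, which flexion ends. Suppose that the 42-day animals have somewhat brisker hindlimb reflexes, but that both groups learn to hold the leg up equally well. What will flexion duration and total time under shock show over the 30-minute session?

Your two measures both follow from how often the electrode touches the saline and how quickly it leaves. A flexion should clear 4 mm in roughly a tenth of a second to a few tenths, whereas a learned hold lasts tens of seconds. As a rough illustration, 60 contacts a minute at 0.2 seconds each give 12 seconds of shock, while two contacts give 0.4 seconds.

Could brisker reflexes separate the groups? Matching flexion force removes much of the difference in response strength, though not necessarily in speed. Withdrawing 20 milliseconds sooner would save only about 10% per contact, against a tenfold or greater fall in contacts with learning. To mimic sustained holding, the briskness would have to amount to prolonged spasms, which is well beyond what you describe.

I would also consider saturation. If you score one-minute bins, duration cannot exceed 60 seconds and shock time cannot fall below zero, so late bins could hide a small difference. The rising part of the curve would still expose a substantial one, and you are supposing equal learning anyway.

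Expect flexion duration to climb similarly in both groups, from around a second or less to tens of seconds, with much of the gain in roughly the first 10 to 15 minutes. Shock time per minute should fall towards zero, leaving similar totals, mostly accumulated early. The 42-day rats may need less current and receive marginally less shock initially, but the curves should largely overlap.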